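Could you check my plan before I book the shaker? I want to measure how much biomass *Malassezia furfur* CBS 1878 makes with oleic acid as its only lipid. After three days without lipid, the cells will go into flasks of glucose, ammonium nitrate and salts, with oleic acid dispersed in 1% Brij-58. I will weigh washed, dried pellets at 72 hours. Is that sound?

Most people would reach for Brij-58, since it works for baker's yeast mutants that need fatty acids. However, starved *M. furfur* can fail to grow on oleic acid in this carrier in minimal medium, for unknown reasons. You could end up with almost no pellet from a fatty acid the yeast can use.

Change the carrier to Tergitol NP-40, which supports growth with oleic acid but does not support it alone. Make 10 mM oleic acid in 10% Tergitol, warm and filter it, and add 5 ml per 50 ml of final culture. That gives 1 mM fatty acid in 1% carrier.

From the same starved suspension, inoculate flasks with Tergitol alone, because lipid carried over from the preculture may yield some biomass. Add a flask of modified Dixon medium to show that the inoculum can grow, and process cell-free medium as a weighing blank. Shake at 33°C and look for budding cells before harvesting.

Go ahead with those changes, and credit oleic acid only with the dry weight above the Tergitol-only value.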